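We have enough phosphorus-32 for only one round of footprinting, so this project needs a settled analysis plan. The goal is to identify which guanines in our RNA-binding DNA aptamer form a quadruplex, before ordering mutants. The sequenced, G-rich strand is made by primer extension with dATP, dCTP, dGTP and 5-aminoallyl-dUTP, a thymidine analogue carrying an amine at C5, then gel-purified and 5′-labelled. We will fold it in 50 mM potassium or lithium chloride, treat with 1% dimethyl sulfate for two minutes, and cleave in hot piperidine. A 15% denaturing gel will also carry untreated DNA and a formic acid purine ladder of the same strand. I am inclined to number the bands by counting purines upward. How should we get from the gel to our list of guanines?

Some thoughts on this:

Counting upward works only if every purine gives one visible band and nothing else does. The shortest fragments can be lost during precipitation or run off the gel, while bands within G runs can merge. Either would shift every later assignment, although the known sequence would usually expose such a gap.

The analogue poses a less obvious risk. Thymidine survives formic acid and piperidine, but aminoallyl-dU carries a double bond conjugated to the ring and a reactive primary amine. Acid or methylation could convert it to a piperidine-sensitive product, adding bands at T positions. This is plausible, though far from certain. Untreated DNA would not reveal it, and extra bands counted as purines would send the mutations to the wrong bases. The amines also add mass and positive charge, making spacing uneven and ordinary size markers unreliable.

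Dimethyl sulfate could likewise methylate those amines, but limited modification should mainly blur bands slightly. It would not readily mimic potassium-specific protection across whole G runs. Quartets hydrogen-bond the guanine N7 that the reagent attacks, whereas Watson-Crick pairing leaves it exposed, so duplex formation is also a poor mimic. Unequal loading could imitate protection, but normalizing to guanines outside the folded region removes that effect.

Assign the bands by matching G-run patterns to the known sequence, without relying on a purine count. Start in the primer region, which lacks the analogue, and use the lithium lane as the working G ladder. Add a piperidine-only lane to expose background cleavage, and a dideoxy-G ladder made with the same primer and analogue mix, labelled in the same session. That ladder marks guanines without cleavage chemistry, running roughly one to two nucleotides slower than the matching chemical fragments. Treat formic acid bands that fit T positions as possible analogue cleavage. Order mutants for those guanines whose positions agree in both G ladders and whose normalized bands are clearly weaker in potassium than in lithium.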